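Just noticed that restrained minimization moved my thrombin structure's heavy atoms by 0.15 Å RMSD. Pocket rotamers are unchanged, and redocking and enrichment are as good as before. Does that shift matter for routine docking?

No, that shift doesn't matter for routine docking. A heavy-atom RMSD of 0.15 Å is comparable to the coordinate uncertainty of a good crystal structure, and below the 0.3 Å limit commonly used for restrained minimization. It's what you'd expect from relieving small clashes after adding hydrogens.

An overall RMSD can hide a larger local movement, but your unchanged pocket rotamers, redocking and enrichment already address that concern. Carry on with the minimized structure, and use the same receptor and grid throughout the campaign so that scores stay comparable.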